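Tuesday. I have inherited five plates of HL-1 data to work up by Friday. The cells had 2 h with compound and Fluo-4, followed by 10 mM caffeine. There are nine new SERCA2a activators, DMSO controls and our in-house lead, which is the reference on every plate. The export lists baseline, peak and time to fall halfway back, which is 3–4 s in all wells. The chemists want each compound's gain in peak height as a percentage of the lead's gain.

Is the lead a fair yardstick? I would worry if the reference also delayed Ca²⁺ removal. CDN1163 can do that after a 2 h incubation in these cells, drawing the decay out to tens of seconds, possibly by slowing the Na⁺/Ca²⁺ exchanger. Some of its peak might then come from poor clearance, and anything scaled to it could look unfairly weak.

But our reference is the in-house lead, and its wells fall halfway in 3–4 s, just like DMSO and all nine compounds. Nothing here is slowing clearance, so I can give the chemists the scale they asked for.

I'll subtract baseline from peak to get ΔF, then calculate 100 × (compound ΔF − mean DMSO ΔF) / (mean lead ΔF − mean DMSO ΔF), using each plate's own controls. No dose needs excluding for slow decay. Next I'll plot against concentration, fit an EC₅₀ wherever the curve levels off, and sort by maximum and potency. The best compounds can go for the usual ATPase confirmation.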